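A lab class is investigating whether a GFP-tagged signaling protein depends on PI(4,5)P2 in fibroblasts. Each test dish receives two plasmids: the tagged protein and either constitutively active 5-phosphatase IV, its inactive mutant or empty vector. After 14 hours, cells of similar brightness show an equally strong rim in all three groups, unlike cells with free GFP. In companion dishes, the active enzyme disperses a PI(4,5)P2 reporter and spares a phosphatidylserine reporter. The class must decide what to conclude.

Question 1. How do these images arise, and how are they scored?

The protein partitions between membrane and cytosol, giving mean intensities M and C. Removing a lipid that it needs shifts it inward, lowering L = 100 × M/(M + C) toward the free GFP value. Calculate L for each cell and compare the groups directly.

Question 2. When can matching active and inactive groups conceal a loss, and is that happening here?

It can happen in rapamycin recruitment experiments, where both groups express Lyn11-FRB. That anchor can reduce localization on its own, and scaling to the pre-drug signal hides the reduction. Cells lacking the anchor are then needed. These dishes received only the protein and an enzyme or empty vector, so there is no anchor to account for.

Question 3. What should the class report?

They should accept the straightforward reading. The reporters show that PI(4,5)P2 was depleted while phosphatidylserine remained, and the strong rim left ample room to see a decline. If L agrees across the groups, the protein's localization shows no detectable requirement for PI(4,5)P2 under these conditions.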